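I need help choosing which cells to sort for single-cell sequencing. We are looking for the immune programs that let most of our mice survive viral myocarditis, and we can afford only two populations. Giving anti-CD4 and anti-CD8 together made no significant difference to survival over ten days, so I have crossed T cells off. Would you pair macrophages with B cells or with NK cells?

Keep T cells on your shortlist for now. Their subsets hold each other in check, and mice lacking both can fare better than mice lacking either, so you may have discarded the population you want. This happens in some settings and not others, so test it before sequencing. Run adequately powered isotype, anti-CD4, anti-CD8, and combined groups together, comparing each depletion with isotype by log-rank at 0.05/3. Continue depletion for three weeks, tracking weight and finally measuring survivors' cardiac virus. If any depletion alters survival, recovery, or clearance, include T cells in the sort.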